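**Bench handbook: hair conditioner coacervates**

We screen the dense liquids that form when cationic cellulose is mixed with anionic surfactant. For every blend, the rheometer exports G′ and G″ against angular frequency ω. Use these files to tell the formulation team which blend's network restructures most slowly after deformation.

1. Fit G′ = Σηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σηᵢω/[1 + (ωτᵢ)²] together, using two nonnegative viscosity–time pairs (ηᵢ, τᵢ), because chain motion and network restructuring can both relax stress. Keep one pair if that suffices.
2. Compare blends by the slower time. Avoid the inverse crossover frequency, which can follow chain motion and run tenfold short once the fast viscosity tops about a quarter of the slow one.
3. Confirm that your frequencies span the slower time's reciprocal, since extrapolated times make unreliable rankings.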